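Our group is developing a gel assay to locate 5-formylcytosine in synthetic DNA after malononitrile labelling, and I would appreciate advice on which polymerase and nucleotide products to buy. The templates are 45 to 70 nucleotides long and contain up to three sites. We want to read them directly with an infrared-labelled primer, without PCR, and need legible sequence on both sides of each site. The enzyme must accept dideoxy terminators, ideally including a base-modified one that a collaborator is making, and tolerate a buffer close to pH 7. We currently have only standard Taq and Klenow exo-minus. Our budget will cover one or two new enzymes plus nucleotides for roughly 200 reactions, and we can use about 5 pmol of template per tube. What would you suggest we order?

I would order Thermo Sequenase as your main enzyme and Therminator from NEB as the second. Thermo Sequenase is engineered to accept ddNTPs efficiently and gives even ladders, whereas standard Taq and Klenow discriminate strongly against them. Therminator is particularly tolerant of modified nucleotides, making it a good fallback for your collaborator's terminator, although it is more error-prone. You could postpone that purchase until the compound arrives.

Buy separate solutions of all four ddNTPs and all four dNTPs so that you can adjust the ratios. About 1 µmol of each is ample. Allow roughly 2 to 4 units of Thermo Sequenase per tube, or up to 1,000 units with optimisation, and remember that each complete ladder takes four tubes, plus a terminator-free control and one for your collaborator's compound. Check that the formulation includes pyrophosphatase, which prevents individual bands fading during long incubations.

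Start with 1 to 2 pmol of template and 0.5 to 1 pmol of PAGE-purified primer in 10 µL, for two hours at about 60 °C if the primer allows, as adduct bypass is slow. Try ddNTP:dNTP ratios of 1:10 and 1:30, since mixes designed for long reads terminate too rarely on short templates. You will probably need to dilute before loading for infrared detection.

Both enzymes normally run at alkaline pH, so expect slower extension near pH 7. Compare the supplied buffer with MOPS adjusted at the reaction temperature, because Tris drops substantially in pH on heating.

The main uncertainty is reading through three adducts. Although the adduct is known for reading as T, Thermo Sequenase at pH 7 inserts both A and G opposite it and pauses after A. Favour G by using 37.5 µM dATP, 150 µM dGTP and 75 µM each of dCTP and dTTP. Test that first with dNTPs alone, and if it stalls, increase the time or lower dATP:dGTP further, keeping each ddNTP proportional to its dNTP. If heat proves troublesome, Sequenase 2.0 gives even ladders at 37 °C and would be the better second purchase, though the ratio needs retesting with another enzyme.

Run unlabelled template alongside, but expect the adduct still to give some ddG termination, so it can be mistaken for C. An adduct-selective terminator gives a clearer call.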